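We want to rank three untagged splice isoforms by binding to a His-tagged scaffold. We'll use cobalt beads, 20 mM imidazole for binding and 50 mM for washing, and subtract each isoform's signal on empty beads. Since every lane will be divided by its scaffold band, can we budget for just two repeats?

Most people would worry about isoforms sticking to the resin, but your subtraction covers that. I'm more concerned that your savings depend on a yardstick that takes part in the reaction. When an experiment moves its own reference, the ratio is biased however reproducible it looks. The inhibitor CHIR99021, for example, can lower the total amount of its target kinase, inflating the phosphorylated fraction with no gain in phosphorylated protein.

Your scaffold could move too. If the best binder keeps the most scaffold on the beads, division will squeeze your ranking together.

With stringent imidazole washes, bait recovery can rise when prey binds, though nobody knows how commonly. Budget for several independent repeats, each with a scaffold-only tube, and set the final number from the scatter in undivided values. Fix scaffold input, bead volume and fraction loaded, compare background-subtracted isoform at matched doses, and plot recovered scaffold separately. Divide only if it consistently matches the scaffold-only control.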